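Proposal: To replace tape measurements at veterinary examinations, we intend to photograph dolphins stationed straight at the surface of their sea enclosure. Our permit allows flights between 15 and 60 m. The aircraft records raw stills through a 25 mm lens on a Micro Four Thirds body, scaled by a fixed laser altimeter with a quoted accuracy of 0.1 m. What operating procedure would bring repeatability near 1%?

Review: This method converts image size into real size by multiplying by a stand-off distance. In any such conversion, approaching the subject buys resolution but gives each centimetre of distance error more weight. An optimistic figure for that error draws the operator too close.

On the quoted accuracy, the bottom of the permitted range would seem to meet the goal. In practice, expect a spread of 2–3% near 16 m, which could lead the team to reject a workable replacement for the tape.

That scatter points to an effective height error of 0.3–0.4 m, probably from tilt and unreliable returns off water, with pixels and posture adding little. The explanation is inferred and the evidence limited, but flying at 40–50 m should improve precision two- to threefold without much altering mean accuracy. Please specify 45 m provisionally. Calibrate the lens, smooth out spurious heights and, because the laser leans with the airframe, correct for tilt. Measure a target of known length in independent hovers at 16, 30, 45 and 50 m, choose the height from the observed spreads, and verify it on fresh flights.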